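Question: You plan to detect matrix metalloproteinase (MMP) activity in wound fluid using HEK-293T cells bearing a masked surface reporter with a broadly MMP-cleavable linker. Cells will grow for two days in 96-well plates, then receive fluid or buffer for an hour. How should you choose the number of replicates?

Model answer: The calculation assumes that adding nothing means receiving nothing. When a system provides the input itself, controls rise and differences shrink. Unfed tadpoles in apparently clean water can still fill their guts, possibly with microbes.

Here the reporter cells may cut the linker, making active fluid seem inert. Replication cannot restore the lost range.

HEK-293T expresses MMP-2, -11, -15, -16 and -17, which together can activate such reporters almost fully. Laboratories disagree, so first compare buffer wells with a reporter whose length-matched linker needs 3C, a protease these cells lack. If only the MMP version is active, suspect host cutting and obtain cells lacking all five genes, which can eliminate the background. The inhibitor marimastat leaves some, and would also inhibit the fluid's enzymes. Then calculate replicates from a pilot in the validated cells.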